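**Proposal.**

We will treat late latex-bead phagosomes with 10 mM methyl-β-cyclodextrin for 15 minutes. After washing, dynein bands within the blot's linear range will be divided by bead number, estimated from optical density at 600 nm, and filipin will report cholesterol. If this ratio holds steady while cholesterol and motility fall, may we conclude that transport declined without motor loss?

**Review.** Saturated bands could hide a loss, but yours will be in the linear range. A normalised result also makes me ask whether treatment can alter the divisor, as when a yeast mutation depresses control colony counts and inflates apparent DNA repair. Here that would require extraction to remove the reference from each organelle. It can do so with Rab7 and flotillin, halving them and falsely doubling relative dynein.

Your reference, however, is the latex bead, which cyclodextrin cannot extract. Dynein can stay bound and become less clustered as transport fails, although reports are mixed, and your design is the proper check on retention. Proceed as written, and read a steady ratio as no detectable motor loss.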